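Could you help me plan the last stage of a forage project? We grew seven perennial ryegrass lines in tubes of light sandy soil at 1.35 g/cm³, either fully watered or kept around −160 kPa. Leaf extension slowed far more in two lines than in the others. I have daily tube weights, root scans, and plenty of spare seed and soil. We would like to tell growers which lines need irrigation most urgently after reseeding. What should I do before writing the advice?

Find out whether those two lines are reacting to harder soil. Light soil at your density can approach 1 MPa resistance with moderate drying, and wheat is stunted at 0.75 MPa even when amply watered. If ryegrass behaves similarly, your ranking could change with each grower's soil strength. That extrapolation needs testing.

1. Dry spare tubes to several water contents, and measure matric potential and resistance, using a 2 mm, 30° cone. Use your weights to reconstruct what each line experienced.

2. Check root diameters, provided nitrate supply was equal. Thickening by a tenth or more suggests impedance, since water shortage alone tends to leave roots unchanged or thinner.

3. Give most effort to growing all seven lines in sand columns standing in nutrient solution, 30 cm above the water table at the surface. Apply 17 kg on a 14 cm disc, with foam replicas on controls.

4. Compare stressed-to-control leaf growth ratios between experiments.

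If the same two lines suffer most, hardening probably contributes substantially. For now, describe them as sensitive to moderate soil drying and hold back claims about their water requirements.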